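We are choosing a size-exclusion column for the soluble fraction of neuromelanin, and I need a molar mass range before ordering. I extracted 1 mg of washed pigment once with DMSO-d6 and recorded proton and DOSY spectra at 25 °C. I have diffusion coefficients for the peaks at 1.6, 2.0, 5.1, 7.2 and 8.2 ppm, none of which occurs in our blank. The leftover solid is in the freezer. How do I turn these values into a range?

Establish which peaks belong in the calculation before you order. With only about 5% of the pigment dissolving, a first extract gives undue prominence to compounds shed by the solid, which your blank cannot detect. Including them could have you buying a column suited to contaminants.

Thaw the solid and extract it another two or three times. Each round needs 0.7 mL of fresh DMSO-d6 and 48 hours of very slow stirring, without sonication. Centrifuge and measure all extracts identically, using WATERGATE and roughly 8,000 scans at 400 MHz.

Drop signals that wash away, as I expect 7.2 ppm will. Repeat the water-suppressed DOSY and question anything faster than dolichol at 5.1 ppm. Your 8.2 ppm peak is a likely suspect.

For the survivors, calculate r = kT/(6πηD), then M = (4/3)πr³ρN. Here D is the diffusion coefficient in m²/s, k is Boltzmann's constant and N is Avogadro's number. Using T = 298 K, η = 0.0022 Pa·s and ρ = 1,000 kg/m³ gives M in kg/mol, numerically equal to kDa. Expect roughly 1.4–52 kDa, but allow a margin because this assumes spheres.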